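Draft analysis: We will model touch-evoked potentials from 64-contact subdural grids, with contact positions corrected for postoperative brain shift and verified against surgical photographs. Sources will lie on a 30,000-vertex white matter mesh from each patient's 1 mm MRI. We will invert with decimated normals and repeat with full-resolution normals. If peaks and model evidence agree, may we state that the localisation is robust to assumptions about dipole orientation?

Comments: Misplaced electrodes would ordinarily be my first concern, but the correction and photographs address that.

This is a sensitivity test whose two settings are near neighbours built on a common premise. A result will usually survive a nudge too gentle to measure, and its survival says nothing about a larger, equally plausible change.

Both of your settings take current to be perpendicular to the white surface, and they lie only about 10° apart. In MEG the full-resolution normals fit no better, probably because about 15° is needed to separate models. Yet link vectors, joining white vertices to their pial equivalents, lie about 25° away and usually fit better, and MEG peaks can move by 5–14 mm between orientation methods. You could therefore declare a location stable when a better-fitting model would move it. Subdural contacts have their own angular sensitivity, so this remains a suspicion until checked.

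Agreement would show only that decimating the normals matters little. For the wider claim, do the following:

1. Extract paired white and pial surfaces, and preserve the same vertices and triangulation in both.
2. Add a model with unit white-to-pial vectors and fresh lead fields.
3. Measure each candidate's mean angle from the decimated normals.
4. Simulate patches beneath the grid at your SNR, and rotate them 7° at a time to find the error that costs 3 in free energy.
5. Claim robustness only if peaks hold across candidates separated by more than that angle. If they move, prefer the model whose free energy leads by more than 3.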